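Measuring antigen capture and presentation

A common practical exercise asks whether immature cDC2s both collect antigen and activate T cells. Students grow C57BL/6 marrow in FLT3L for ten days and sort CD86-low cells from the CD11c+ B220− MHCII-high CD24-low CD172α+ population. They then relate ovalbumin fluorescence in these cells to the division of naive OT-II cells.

Sort CD115− CX3CR1− cells before selecting for maturity, then take the CD83-negative fraction as immature cDC2s and the positive fraction as mature. Keep samples chilled and set boundaries with fluorescence-minus-one controls. The conventional gate can be about half CD115+ CX3CR1+ precursors of the DC lineage, and choosing CD86-low cells enriches them further. Because they collect abundant antigen but prime weakly, the mixture owes its uptake mainly to one population and its priming to another. Measure their share and assay them separately. Properly sorted cDC2s show modest uptake and strong priming.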